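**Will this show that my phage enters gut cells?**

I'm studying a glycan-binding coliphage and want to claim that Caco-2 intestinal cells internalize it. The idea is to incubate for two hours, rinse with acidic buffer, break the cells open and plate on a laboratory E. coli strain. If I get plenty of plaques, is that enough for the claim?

**Best answer:** Not by itself, because leftover surface phage also makes plaques. Acid leaves the polysialic acid-binding phage PK1A2 attached to kSK-N-SH cells, so check that risk in your pairing.

Bind fluorescent phage at 4 °C to inhibit uptake, then compare stripped and unstripped wells. Keep acid if it brings surface signal to background and spares the cells and internal phage. If phage remains, try washes containing the matching soluble glycan and check again. Once removal is verified, base your claim on the lysed titer minus that of matched, unlysed cells.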